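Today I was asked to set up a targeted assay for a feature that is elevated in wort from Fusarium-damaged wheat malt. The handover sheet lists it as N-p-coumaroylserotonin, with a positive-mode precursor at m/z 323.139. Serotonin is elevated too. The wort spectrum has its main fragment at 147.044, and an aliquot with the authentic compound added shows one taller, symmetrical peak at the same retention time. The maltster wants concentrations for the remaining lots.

My first question is whether I can tune on the standard. That goes wrong when the sample holds an isomer with an oxygen on the other side of the amide bond. Beer from infected barley malt can contain one, which has this precursor and rises with serotonin but gives cinnamoyl at m/z 131.049 and elutes apart from coumaroylserotonin. A coumaroyl transition could miss it.

Here the wort's own spectrum gives 147.044, which is coumaroyl. Subtracting that from 323.139 leaves 176.095, the mass of serotonin, and the added standard coelutes. The oxygen is where the name says it should be, so I will keep the assignment and develop the assay as usual.

I will infuse the standard, optimize 323.1 → 147.04 and select a qualifier from its other fragments. Then I will prepare a matrix-matched calibration, check recovery and run the remaining lots with blanks and control wort. Peaks that meet our normal retention and ion-ratio limits will be reported as concentrations of N-p-coumaroylserotonin.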